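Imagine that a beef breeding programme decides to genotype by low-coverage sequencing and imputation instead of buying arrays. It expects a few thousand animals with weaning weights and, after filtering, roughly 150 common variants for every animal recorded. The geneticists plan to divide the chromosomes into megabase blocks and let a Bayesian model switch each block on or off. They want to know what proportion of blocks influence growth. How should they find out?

Your instinct will be to feed in every variant and read off the proportion, which we call P. But at this ratio, with simulated cattle traits whose common causal variants occupy a tenth of the blocks, a model with a single effect variance switches on practically all of them. Bring the ratio down to about a dozen and it finds the right proportion. Sequencing leaves that same imbalance between markers and records, so expect the problem here and look for it.

Could we give every block its own variance? Then the model can quiet a block by shrinking its variance while leaving it switched on. P stays about where you put it, at either density.

So begin with a question whose answer you know. Take the programme's imputed genotypes, keep the real number of records, and simulate a few growth-like traits with a P of your choosing.

Now make a second, evenly spaced panel. For about 4,000 animals, keep about 50,000 variants. With fewer animals, even that panel can overestimate P.

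Within an active block of m variants, let each enter with probability k/m, capped at one. Use ten for k on the sparse panel, where it recovers P better than two. Use two at around 600,000 variants.

For the effect variance's prior mean, divide the additive genetic variance by the product of four things: mean heterozygosity, the starting or fixed P, the number of blocks, and k. Halve the result to get the scale for a scaled inverse chi-square prior with four degrees of freedom.

Fit the single-variance model to both panels, from 0.04 and from 0.4. Here is the step that matters most: compare the answers with the truth. Chains can agree with each other and both be far too high.

Then decide. When the dense panel passes, use it directly. When neither passes, show results under several assumed proportions. When only the sparse one passes, try carrying its estimate into the dense run as a constant, and adopt that route if it holds up in simulation against a run supplied with the real P.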